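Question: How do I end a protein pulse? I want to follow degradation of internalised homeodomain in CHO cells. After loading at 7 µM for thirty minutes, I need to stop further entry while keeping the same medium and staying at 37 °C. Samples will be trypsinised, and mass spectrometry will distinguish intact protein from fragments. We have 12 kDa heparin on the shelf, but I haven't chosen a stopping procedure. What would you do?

Best answer: The standard objection to a chase is that breakdown products get counted as surviving protein, but your mass measurement separates them.

The harder part is that the protein stays in the dish, so you must sequester it, and your available trap holds several molecules per chain. Too little of a trap like that can pack its catch into large bodies which warm cells go on ingesting.

A 12 kDa heparin chain accommodates about three homeodomains, so your protein outnumbers the sites below roughly 28 µg/mL. A modest addition could speed entry just when you believe it has ended. Fresh arrivals would replace degraded molecules, making the half-life look too long.

Heparin can serve, but low doses can increase uptake severalfold, probably through endocytosis of aggregates. They can also inhibit in other systems, so establish the dose in your own cells. Add protein together with 0, 5, 10, 28, 84, 100 and 150 µg/mL and measure entry over the length of your chase. At 84 you have one chain per protein, and around 100 is a reasonable place to expect nearly complete inhibition. If a low dose enhances, aggregate uptake should show itself by reversing at 4 °C, against a cold control, and by disappearing with a 20-sugar fragment. For the chase itself, choose a dose that brings entry close to background and shows no aggregates by light scattering, and add it all at once with prompt mixing.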